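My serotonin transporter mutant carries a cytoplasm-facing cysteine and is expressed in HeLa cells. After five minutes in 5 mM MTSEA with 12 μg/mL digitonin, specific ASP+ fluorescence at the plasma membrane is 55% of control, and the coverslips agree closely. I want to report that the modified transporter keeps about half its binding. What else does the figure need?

It needs a digitonin titration, because the remaining signal may come from transporters that MTSEA never reached. Millimolar reagent and consistent coverslips cannot exclude that. Repeat the treatment with 1 μM to 5 mM MTSEA at digitonin doses from zero to beyond 25 μg/mL, normalizing each curve to its own detergent-only control. Adopt the lowest dose that maximizes inhibition while fluoxetine-sensitive membrane fluorescence survives in that control. Your half effect may become complete. Claim residual activity only if inhibition stays partial and stops growing with both more detergent and more reagent.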